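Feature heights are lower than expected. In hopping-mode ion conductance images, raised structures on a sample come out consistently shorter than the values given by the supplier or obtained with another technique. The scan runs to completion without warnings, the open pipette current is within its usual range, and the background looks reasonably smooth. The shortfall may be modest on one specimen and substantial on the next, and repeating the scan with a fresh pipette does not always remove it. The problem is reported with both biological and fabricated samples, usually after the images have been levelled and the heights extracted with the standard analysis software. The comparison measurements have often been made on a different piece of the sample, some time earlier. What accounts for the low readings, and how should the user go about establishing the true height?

The likeliest cause is a false baseline. Levelling that includes raised features subtracts some of their height, especially on crowded samples. Reprocess the raw data with a plane fitted only to exposed substrate.

If heights remain low, check the profiles. V-shaped gaps suggest the pipette isn't reaching the floor, so measure an isolated feature or array edge with a slender tip. Narrow peaks need finer pixels, while clipped tops call for more hop height or Z range. Soft features that grow with a gentler setpoint, around a 0.3% drop, were being deformed. Needle-like features may stay low or vanish even with finer pixels, because near-vertical walls barely block the current. Check those by electron microscopy or with a tilted approach.

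Next, scan a certified step of similar height. A proportional shortfall there means Z needs recalibrating.

If that reads correctly, the specimens may really differ through ageing or preparation. Measure the same marked features by AFM, in the same liquid, that day.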